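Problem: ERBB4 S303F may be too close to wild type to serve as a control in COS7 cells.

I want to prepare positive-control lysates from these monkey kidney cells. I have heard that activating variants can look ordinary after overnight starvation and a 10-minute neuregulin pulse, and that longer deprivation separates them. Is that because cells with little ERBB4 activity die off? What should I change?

Longer deprivation does help. In COS7 cells, the slight excess of S303F phosphorylation over wild type becomes robust by four days without serum. In MCF10A cells, a brief pulse hides the difference altogether, and eight days without EGF in serum-containing medium reveals it.

Enrichment of cells with active ERBB4 is one possible explanation, but the cause is unknown. The short and long protocols differ in duration, serum and ligand exposure. You can use the remedy without settling which of these matters.

Set up S303F and wild-type COS7 cultures together, withdraw serum for four days, and lyse with phosphatase inhibitors. Blot for phospho-ERBB4, total ERBB4 and a loading control. Compare the phospho/total ratios, since a higher ratio supports more activation per receptor, while two bands rising together point to more receptor. If you test other variants alongside, treat any match after a brief pulse as "undetermined" and give those the longer deprivation too.

Prepare your control aliquots from the four-day S303F cultures, and freeze the matching wild-type lysate with them.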